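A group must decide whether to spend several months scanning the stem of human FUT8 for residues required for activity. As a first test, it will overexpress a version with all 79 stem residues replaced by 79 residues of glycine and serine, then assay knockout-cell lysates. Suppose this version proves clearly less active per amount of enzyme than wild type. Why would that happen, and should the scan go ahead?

Start with what is calculated. For each construct, normalized activity is the lysate reaction rate, less the empty-vector background, divided by the amount of enzyme. Dividing this by the wild-type value gives a ratio, R.

The scan assumes that R falls below 1 because necessary residues are gone. If so, R should stay below 1 for every replacement lacking those residues. FUT8 does not behave that way. With glycine-serine linkers, R is around one half at the native count, around 1 at 44 residues and close to zero at minimal length. The supposed loss thus depends on the linker selected.

Why the long linker does harm remains unsettled. It may hold the catalytic domain at a different distance from the membrane than the predicted helical stem does, or so much disordered chain may be damaging in its own right.

Since a poor linker can lower R, the informative quantity is the highest reproducible R among the replacements. The procedure follows from this.

1. Add a 44-residue linker to the first test, because this construct is the one that changes the decision.
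2. Introduce both replacements, wild type and empty vector into knockout cells in three separate transfections.
3. Calculate R from lysates, counting clipped enzyme in the amount. Cellular glycosylation alone can conceal the difference.
4. Retain the 79-residue design if its R is near 1. Failing that, favor the shorter design if it plainly does better, which implicates linker choice without identifying a mechanism.
5. If both ratios stay low, test additional lengths, an alternative spacer or partial deletions before committing to a scan.

The stem still merits study for other reasons, as the 44-residue linker does not restore normal stability, localization or association with wild-type enzyme. But once any replacement repeatedly gives an R of about 1, drop the search for stem residues indispensable to activity in this assay.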